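A classification can look firm simply because every check on it shares the same influential condition.

In brain imaging, the neural network layer that best matches a region can stay constant across listeners, yet change with the comparison metric. One metric reweights the network's features and another doesn't, which adding listeners cannot expose.

In computational chemistry, a method can pass its spin diagnostics while labelling an excited molecule's ring antiaromatic, although a fuller calculation finds it nonaromatic. The reason for the discrepancy is not established.

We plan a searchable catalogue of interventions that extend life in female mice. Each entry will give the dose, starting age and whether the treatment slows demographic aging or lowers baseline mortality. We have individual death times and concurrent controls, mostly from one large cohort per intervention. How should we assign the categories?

Most entries offer only internal evidence of stability, as these cases do.

| Case | Held constant | Reassurance | Vulnerable label |
|---|---|---|---|
| Imaging | Metric | Listeners agree | Best layer |
| Chemistry | Method | Good diagnostics | Aromaticity |
| Mice | Cohort | Tight intervals | Slope or baseline |

Sorting by significance would therefore present possibly temporary labels as properties of drugs. Unlike the other cases, this one needs new cohorts, since recalculation reuses the same deaths.

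The Gompertz split can change sharply even when the hazard ratio replicates. List each cohort's Cox hazard ratio, baseline hazard and doubling time, with intervals. Mark single-cohort entries "extends survival, unclassified", whatever their P values. Assign a category only where separately fitted, independent cohorts agree in direction and size.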